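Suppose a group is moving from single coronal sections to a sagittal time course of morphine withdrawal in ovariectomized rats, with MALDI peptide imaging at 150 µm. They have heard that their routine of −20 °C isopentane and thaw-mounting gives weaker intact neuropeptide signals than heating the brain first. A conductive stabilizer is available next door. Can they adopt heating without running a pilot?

Yes. Write a pixel's signal as S = P × f × r, where P is the peptide present in life, f the fraction left intact, and r the extraction and ionization yield. Preparation cannot alter P, so S(frozen)/S(heated) depends only on f and r. For many neuropeptides that ratio is about 1/2 to 1/6, even with freezing at one minute. Peptidases lowering f are the leading explanation, though r might contribute. Cutting in another plane restores neither term. At every time point, stabilize the fresh brain at 95 °C, then freeze it.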